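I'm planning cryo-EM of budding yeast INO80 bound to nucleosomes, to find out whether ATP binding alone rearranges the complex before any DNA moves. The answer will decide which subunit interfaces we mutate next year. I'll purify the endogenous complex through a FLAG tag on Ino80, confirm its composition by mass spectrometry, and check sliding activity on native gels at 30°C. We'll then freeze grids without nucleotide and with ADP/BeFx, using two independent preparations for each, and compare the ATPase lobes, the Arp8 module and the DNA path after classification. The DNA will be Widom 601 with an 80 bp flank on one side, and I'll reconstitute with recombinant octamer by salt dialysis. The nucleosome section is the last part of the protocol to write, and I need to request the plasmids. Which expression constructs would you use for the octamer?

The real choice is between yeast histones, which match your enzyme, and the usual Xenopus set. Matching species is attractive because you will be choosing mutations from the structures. Suppose the maps with and without ADP/BeFx came out alike on Xenopus nucleosomes. Could you conclude that ATP binding leaves the complex unchanged? I don't think you could. Yeast histones differ appreciably from vertebrate ones, and their nucleosomes hold DNA less tightly. If closing the ATPase lobes is coupled to unwrapping DNA, a tighter substrate could resist both, and leave the Arp8 module undisturbed as well. Your activity check would offer little reassurance, because an enzyme that only occasionally reaches its active conformation can still finish sliding. Repeating the preparation would simply repeat the mismatch.

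That is only a risk, but it bears directly on your question and is easy to avoid while you are still ordering plasmids. Request budding yeast H2A, H2B and H3, untagged and full length, along with yeast H4. If that last protein proves hard to make, use Xenopus H4, whose sequence is very similar. Yeast particles lose dimers more readily, so compare nucleotide states only among classes with clear density for both dimers.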